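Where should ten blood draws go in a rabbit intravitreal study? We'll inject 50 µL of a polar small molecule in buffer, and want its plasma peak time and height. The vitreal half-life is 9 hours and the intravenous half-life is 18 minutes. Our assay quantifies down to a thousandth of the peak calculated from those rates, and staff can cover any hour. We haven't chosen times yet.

Best answer: People usually worry about detecting such small doses in blood, but your assay has plenty of room. Think instead about the stretch of the route that nobody has timed. Knowing how fast a source drains doesn't tell you how long its contents take to reach you, and two slow steps in succession give a late, broad hump.

Direct transfer puts your peak near 1.5 hours. However, drug can be delayed after leaving the vitreous, probably in an intermediate stage of similar slowness, which would move it to roughly 13 hours. Cluster your draws early and you could miss it and report too low a maximum. Experience across labs is mixed, and other drugs peak early, so your schedule must test both possibilities.

Simulate direct transfer plus transit half-lives of 3, 9 and 27 hours. To span those curves, I'd draw at 0.5, 1.5, 3, 6, 9, 13, 18, 27, 38 and 54 hours. If the first sample is highest, the peak may have been earlier still. If the rise is slow, describe it with a transit compartment, fitting its rate to your plasma results while the vitreal and intravenous rates stay fixed.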